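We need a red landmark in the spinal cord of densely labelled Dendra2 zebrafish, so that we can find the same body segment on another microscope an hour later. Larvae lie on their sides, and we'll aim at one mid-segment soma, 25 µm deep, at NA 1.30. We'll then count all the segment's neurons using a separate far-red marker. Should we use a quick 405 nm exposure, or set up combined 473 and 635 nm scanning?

Fading needn't concern you, since converted Dendra2 lasts far longer than an hour.

Your plan does resemble single-cell marking, where a lone beam causes trouble by acting along its whole path. Violet light may well redden somata above and below yours. If you needed that cell's identity, I would suggest weak 473 nm with 500-fold stronger 635 nm, scanned quickly together, which tightens conversion on a standard confocal.

However, you only need a position along the body. With the fish on its side, the extra cells lie to the animal's left and right of the target, in the same segment. A short red column identifies that segment just as well, and your count comes from another channel. Take the quick 405 nm exposure and move the larva across.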